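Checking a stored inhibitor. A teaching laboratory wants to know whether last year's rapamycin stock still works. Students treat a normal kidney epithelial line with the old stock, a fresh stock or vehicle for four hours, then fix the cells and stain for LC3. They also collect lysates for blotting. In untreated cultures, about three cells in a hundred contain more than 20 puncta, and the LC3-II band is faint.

Use the conventional criterion, and look for a rise in LC3 above vehicle comparable to that produced by the fresh stock. Score at least 200 cells per condition, report the percentage with more than 20 puncta, and normalise LC3-II to actin. Confirm mTOR inhibition by the loss of phospho-S6 relative to total S6.

This criterion can mislead in cells that already have high autophagic flux, such as some renal carcinoma lines in which a third or more of untreated cells are punctate. An active inhibitor may accelerate the clearance of their many autophagosomes so much that puncta and LC3-II decline. Such cells require a criterion based on the reference drug's direction of change, with proof that lysosomal blockade prevents any decline.

The class's cells, however, start with few puncta and little LC3-II. They have no large pool to clear, and induction should appear as the familiar increase. If both stocks raise LC3 and suppress phospho-S6, the old stock is active. If only the fresh stock does so, replace the old one.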